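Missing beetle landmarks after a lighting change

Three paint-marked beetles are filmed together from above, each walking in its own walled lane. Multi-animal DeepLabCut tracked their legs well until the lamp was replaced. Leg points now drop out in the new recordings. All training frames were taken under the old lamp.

Label frames recorded under the new lamp, add them to the existing multi-animal project, and retrain. Dropouts resist extra labeling when they come from overlapping bodies, and that is when marked individuals can benefit from a single-animal project with separate body parts for each. These beetles have their own lanes and cannot overlap. The likely cause is unfamiliar lighting, which fresh examples address directly. Confirm the repair on held-out new footage by dividing correct points by all hand-labeled points.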